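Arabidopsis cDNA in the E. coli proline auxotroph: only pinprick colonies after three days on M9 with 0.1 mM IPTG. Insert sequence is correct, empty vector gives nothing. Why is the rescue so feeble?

Most likely the cells are making too little active enzyme. With a clean empty vector control the rescue is probably real, but plant proteins often express or fold poorly in E. coli. I would consider these causes, in this order:

- The protein may be misfolding, especially at 37 °C. Try 25 to 30 °C for four or five days, then an MBP or SUMO fusion if it stays insoluble.
- Expression may be too low. A cDNA retaining its plant 5' UTR can lack a usable ribosome binding site, so clone just the coding sequence behind the vector's own. A T7 promoter needs a DE3 host, which most auxotrophs aren't, so use tac or trc. A rare tRNA plasmid such as pRARE can also help.
- Expression may be toxic, in which case less IPTG will give bigger colonies.
- A targeting peptide may be interfering. If TargetP predicts one, remove it.
- The enzyme may fit the bacterial pathway poorly. Check the host's lesion, since P5CS should cover proB or proA, and P5C reductase should cover proC.

To separate these quickly, wash the cells twice in M9 salts and spot tenfold dilutions on 0, 0.01, 0.1 and 1 mM IPTG, with and without 40 µg/mL proline, at 28 and 37 °C. Include empty vector and, ideally, the matching E. coli gene.

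If even the empty vector grows badly with proline, fix the medium, remembering that many of these strains need thiamine (1 µg/mL) or other amino acids. If only the induced construct struggles with proline, it is toxic. Improvement in the cold suggests folding, while improvement with more IPTG suggests low expression. With a lac promoter, replace glucose with 0.4% glycerol to relieve repression.

If nothing helps, blot soluble and pellet fractions and assay the extract. Slow rescue still counts as complementation, provided it survives restreaking and recurs after fresh transformation.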